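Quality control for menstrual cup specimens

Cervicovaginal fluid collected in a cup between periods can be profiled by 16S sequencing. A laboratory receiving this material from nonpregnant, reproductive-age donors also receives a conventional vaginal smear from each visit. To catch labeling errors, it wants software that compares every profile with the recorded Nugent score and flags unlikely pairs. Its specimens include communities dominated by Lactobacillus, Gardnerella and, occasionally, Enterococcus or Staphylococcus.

Define unlikely pairs from the scores observed within each community subtype. A rule requiring at least four points whenever Lactobacillus reads are scarce will flag correctly labeled specimens. Although that rule seems to follow from the scoring scheme, vaginal communities dominated by Enterococcus or Staphylococcus fall most frequently at 0–3.

Align taxon names with a fixed reference such as VALENCIA. For specimen proportions p and centroid proportions q, compute θ = Σpq / (Σp² + Σq² − Σpq), and accept the most similar centroid unless the match is poor or nearly tied. Set 0–3 as the expected category for the Enterococcus subtype, IV-C2, and the Staphylococcus subtype, IV-C4. Higher scores also occur and do not prove a swap.

These expectations rest on limited data and need verifying for cup fluid. Before activating the flags, build a table of subtype against blinded smear score, counting donors as well as specimens. When a pair looks unusual, request separate rod and coccus counts before rejecting either result.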